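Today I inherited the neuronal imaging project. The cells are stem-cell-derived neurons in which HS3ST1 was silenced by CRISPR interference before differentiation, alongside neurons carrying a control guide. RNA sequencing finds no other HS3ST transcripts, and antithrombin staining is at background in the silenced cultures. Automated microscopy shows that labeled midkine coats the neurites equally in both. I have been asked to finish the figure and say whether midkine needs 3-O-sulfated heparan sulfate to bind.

My first draft of the legend ruled out 3-O-sulfation, and that was a mistake. Antithrombin detects only some motifs, and missing reads do not establish missing products. Both checks could be blank with something like three-quarters of the material still there. Support for that figure is slim and may not carry over to neurons, so I need my own measurement.

1. I will digest about four million cells per condition with protease, add a carbon-13-labeled recovery standard, purify the heparan sulfate by anion exchange, and desalt it.

2. I will spike in carbon-13-labeled 3-O-sulfated oligosaccharides covering several motifs, digest with heparin lyases I and II, and then add labeled disaccharide standards.

3. After tagging with 2-aminoacridone, I will quantify disaccharides and tetrasaccharides by LC-MS/MS. The tetrasaccharides are essential, because many 3-O-sulfated sites resist further cleavage and a disaccharide profile would give me a third misleading blank.

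4. I will calculate each amount as (native peak area / standard peak area) × amount of standard, then compare each 3-O-sulfated species and their sum between conditions. I also need to check recovery and look for shifts in N-, 2-O- and 6-O-sulfation. Anything outside my panel stays unmeasured.

For the wider question, I will first see whether heparinase removes midkine binding. If so, I will compete binding with synthetic oligosaccharides that differ by a single 3-O-sulfate, remembering that added charge alone might explain a preference. Blocking with antithrombin would overlook the same sites as staining did. Should any effect of silencing emerge, I will test rescue with active and catalytically inactive enzyme.

For now, and even if I never get instrument time, the legend can say that midkine binding does not require HS3ST1-dependent, antithrombin-binding sites, and that other 3-O-sulfated structures have not been tested.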